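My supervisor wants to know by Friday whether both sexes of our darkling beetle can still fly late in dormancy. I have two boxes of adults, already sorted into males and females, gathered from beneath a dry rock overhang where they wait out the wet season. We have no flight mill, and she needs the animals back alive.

Most people would toss them and watch. But dormant fliers may not react, and I'd wrongly declare both sexes flightless. Their dislike of wetness gives me a better prompt.

I'll maroon about 20 at a time, sexes apart, on a wet earthen tile lying half underwater, clear of its tray's sides. They should want somewhere dry and need wings to reach it. I'll count flights over equal periods, keeping swimmers separate.

Since this isn't widely validated, I'll first try spare dormant beetles and set the period from them. Any that sit tight remain undecided cases.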